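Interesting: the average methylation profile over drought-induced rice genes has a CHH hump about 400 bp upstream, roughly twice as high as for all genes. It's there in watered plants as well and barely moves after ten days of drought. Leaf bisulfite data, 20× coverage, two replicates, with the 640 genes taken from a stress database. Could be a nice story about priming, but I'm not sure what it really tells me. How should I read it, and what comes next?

Most likely you're seeing mCHH islands over promoter transposons. In rice, MITEs often sit a few hundred bases upstream of genes and attract RNA-directed DNA methylation. A stable hump fits that well, but isn't itself evidence of priming, which means an altered response after earlier stress.

I'd work through it in this order:

1. Draw a per-gene heatmap for each replicate. This shows whether a minority of promoters drives the average.
2. Confirm that the 640 genes are induced in your leaves using matched RNA-seq, since databases mix tissues and cultivars. Plot the full, confirmed and unconfirmed sets separately, leaving genes with too few reads undecided. If the excess sits mainly in genes that don't respond, don't attribute it to drought-induced genes. If it persists in confirmed genes, ask whether island methylation predicts the size of induction.
3. Overlay MITE annotations, then compare the confirmed genes with random gene sets matched for transposon distance and baseline expression. If the excess disappears, it reflects which genes are on your list. If it remains, check whether the same MITE families are more methylated near your genes.
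4. Test for local drought changes with DSS or 100 bp windows, because averages hide opposing shifts. Two replicates will mainly reveal large effects.

If an association survives, compare first and second droughts in age-matched plants, with rewatering between, measuring expression and methylation throughout. Deleting a few candidate MITEs would then test their contribution, with fewer side effects than a methylation mutant. If expression shows memory but methylation stays put, look at H3K4me3.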